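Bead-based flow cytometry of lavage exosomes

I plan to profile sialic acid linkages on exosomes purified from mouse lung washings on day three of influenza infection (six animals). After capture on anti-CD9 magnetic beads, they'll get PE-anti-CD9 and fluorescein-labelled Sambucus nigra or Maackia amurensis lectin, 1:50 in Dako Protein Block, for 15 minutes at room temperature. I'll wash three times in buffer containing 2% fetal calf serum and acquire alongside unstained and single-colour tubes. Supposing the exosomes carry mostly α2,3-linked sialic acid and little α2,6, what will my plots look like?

Each event will be a bead carrying many exosomes, so its fluorescence reports their combined signal. You should therefore expect whole populations to shift, without separate positive and negative exosome subsets. PE reports captured CD9-positive material, Maackia amurensis lectin reports α2,3-linked sialic acid, and Sambucus nigra lectin reports α2,6.

The buffers deserve some thought, because they contain competing sugars. Serum at 2% supplies roughly 0.2 to 0.4 mg/ml fetuin, which carries both linkages, and a casein-based block also contains some sialic acid. To erase the pattern, these would have to prevent binding or strip off most of the bound lectin. Casein is only lightly sialylated, and the serum arrives after the lectins have attached to a dense glycan surface, where multivalent binding slows their release. Brief washes are therefore more likely to dim the signal than abolish it, although the size of the loss is hard to predict. Using a glycoprotein-free block and wash would avoid it.

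Brightness also depends on each lectin's affinity and labelling, so the ratio of the two signals will not be the ratio of the linkages. Judge each against its own background, ideally exosome-free beads stained in the same way, since the antibodies carry a little sialic acid themselves.

After gating on single beads and plotting PE vertically against fluorescein horizontally, unstained beads will sit at the lower left and the PE-only tube at the upper left. With Maackia, the CD9-positive cloud should move into the upper right, perhaps modestly, with the brighter PE beads tending to be brighter for lectin too. With Sambucus, it should stay mostly in the upper left, with only a slight rightward shift above background.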